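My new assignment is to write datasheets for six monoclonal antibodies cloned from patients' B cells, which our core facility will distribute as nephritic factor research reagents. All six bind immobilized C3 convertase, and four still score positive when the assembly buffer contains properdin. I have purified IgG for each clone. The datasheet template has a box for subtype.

What would a user expect if I wrote "independent" for those four? They would expect stabilization with or without properdin, and nobody has measured that. A properdin-inhibited clone could shed much of its binding and still clear our cutoff. The box stays "undetermined" for now.

I'll add equal amounts of each IgG to normal and properdin-depleted serum and follow convertase decay in the two-step rabbit erythrocyte assay, blocking C5 during assembly. Readings count once the matching control is back at background. Clear stabilization in both sera supports independence, while activity confined to normal serum indicates dependence. Strong activity in depleted serum with little in normal serum indicates inhibition. Size matters here, because purified inhibited antibodies can retain weak activity in normal serum.

Each sheet should also carry a binding curve spanning zero, 0.5–4 µg/mL and higher properdin. I'll subtract C3b-only wells, scale to zero properdin, and fit a three-parameter logistic for the half-inhibitory concentration. The sparse figures from serum may not apply to monoclonals, so I need functionally typed IgG on the same plates.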